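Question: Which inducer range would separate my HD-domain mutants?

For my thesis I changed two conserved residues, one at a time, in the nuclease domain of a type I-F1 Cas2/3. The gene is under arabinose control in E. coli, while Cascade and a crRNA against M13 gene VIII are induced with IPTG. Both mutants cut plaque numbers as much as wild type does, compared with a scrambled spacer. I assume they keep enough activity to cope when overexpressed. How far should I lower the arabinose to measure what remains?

Best answer: Turning down expression is the usual way to expose a weak enzyme, but it only works if the readout needs that enzyme. I-F1 Cascade can stop M13 without any Cas2/3, so your mutants could be completely dead. The scrambled spacer wouldn't show this, as it prevents binding too.

Replace Cas2/3 with empty vector, keeping Cascade and your gene VIII crRNA. The effect is documented for just one system, so see whether this strain stays fully protected. If so, no arabinose level will help.

Instead, clone the complete, perfectly matched protospacer and its PAM into a compatible multicopy plasmid. Transform this and a non-target version separately into the empty-vector, wild-type and mutant strains. Spread serial dilutions with both inducers and antibiotics for every plasmid. Interference is non-target divided by target colonies per microgram, measured in three or more independent experiments.

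Your empty-vector strain will probably show substantial interference itself. Residual activity is only what a mutant adds above that, and you can judge it only if wild type stands well clear of that baseline and the scatter. Finally, test the purified mutants beside wild type, screening cobalt, manganese and nickel, since magnesium may support only the ATPase.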